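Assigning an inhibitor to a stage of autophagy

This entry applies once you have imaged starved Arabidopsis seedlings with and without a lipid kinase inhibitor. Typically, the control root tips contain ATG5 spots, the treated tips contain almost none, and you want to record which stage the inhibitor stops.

Spots show only clustered protein, so ATG5 can look cytosolic even while accumulating on membranes.

1. Repeat the imaging treatment exactly, including fed and vehicle controls, so the results are comparable.
2. Pellet membranes from cleared extracts without detergent, which would release bound proteins.
3. Blot lysate, supernatant and pellet for ATG5 and ATG18, normalizing pellets to PIP2;7 to correct for recovery.
4. Measure ATG8 lipidation separately, because it can fail after binding succeeds.
5. Infer impaired recruitment or retention only if pellet levels fall while totals hold. Persistence with reduced lipidation suggests a later block.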